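Blocking the protein dynamin in a fly larva's gut is meant to trap fat so that it can be measured. Droplets duly build up within six hours, but largely disappear by the next day, possibly because uptake fails too. An intervention can succeed and then, left running, destroy the evidence of its success.

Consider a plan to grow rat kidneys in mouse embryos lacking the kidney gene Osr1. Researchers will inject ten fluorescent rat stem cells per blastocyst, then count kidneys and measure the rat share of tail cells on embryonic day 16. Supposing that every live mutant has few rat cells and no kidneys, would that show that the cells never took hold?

Here too, the intervention keeps acting long after its intended effect. The rat cells are the counterpart of the dynamin block, although they erase their success by killing the host. Making kidneys takes a tail share of roughly 30–40%, and embryos so rich in rat cells survive only to about day 14.5. The remainder would understate both colonisation and rescue.

The informative harvest is day 13.5. Researchers should read each mutant's kidney count against its tail percentage, and treat missing kidneys as inconclusive if none reaches that range. To follow development further, they should move the kidneys into organ culture for five to seven days.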